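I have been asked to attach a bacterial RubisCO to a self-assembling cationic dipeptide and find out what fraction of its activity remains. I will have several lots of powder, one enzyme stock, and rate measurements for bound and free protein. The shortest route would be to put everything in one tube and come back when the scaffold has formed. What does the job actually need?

I need to think about what the enzyme sits in at the start. In one tube, that would be unassembled peptide, and fresh preparations of some of these conjugates inhibit bacterial RubisCO. Their isolated nanotubes appear largely harmless. I could end up with poor rates that differ from lot to lot and say little about the finished support.

Monomer is the likelier offender, though I can't exclude trifluoroacetic acid carried over from purification. I don't have to resolve that, since separating out the tubes deals with either.

So each lot gets three days alone at room temperature, at 10–20 mM in pH 8 Bicine and magnesium buffer, after a brief sonication. Next comes an hour at 418,000 g and 4 °C, and the supernatant goes to waste. I'll resuspend to about 0.8 mg/mL, with RubisCO at no more than 1 mg/mL, refrigerate for 16–20 hours, and repellet. Keeping half the activity or somewhat more would be normal.

I'll start the peptide today and leave the enzyme in the freezer.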